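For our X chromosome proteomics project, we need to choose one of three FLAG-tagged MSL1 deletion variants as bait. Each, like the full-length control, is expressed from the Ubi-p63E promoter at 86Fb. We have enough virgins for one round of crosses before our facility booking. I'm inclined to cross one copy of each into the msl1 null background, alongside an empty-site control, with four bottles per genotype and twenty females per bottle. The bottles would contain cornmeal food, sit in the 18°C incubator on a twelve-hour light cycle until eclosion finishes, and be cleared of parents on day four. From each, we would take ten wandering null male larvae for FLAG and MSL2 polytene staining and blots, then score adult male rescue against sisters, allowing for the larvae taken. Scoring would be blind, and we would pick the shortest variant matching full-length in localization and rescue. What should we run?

Rescue and polytene staining are informative because males need MSL1 to survive and MSL2 needs it to coat the X. Removing endogenous MSL1 keeps that logic intact, since a defective variant cannot reach the chromosome by pairing with a full-length partner. Could maternal protein supply that partner? It might in embryos, but very little should remain in wandering larvae, and the empty-site males would expose any residual targeting.

We might worry more about the ubiquitin promoter, because excess protein could flatter a weak variant. But all the constructs are single copies at the same site, the blots will reveal large differences in abundance, and we are choosing a bait to use under this very promoter. Nor is expression likely to harm the sisters and inflate rescue, since females repress MSL2 and should not assemble the complex. A deletion could preserve X binding while losing MOF or MSL3 recruitment, but then it should fail rescue. It could also lose a dispensable partner, which limits the eventual protein list, though no change to these crosses would detect that.

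Will we get the animals we need? Unrescued males may be sickly and give poor spreads, so we could fall short of ten in the empty-site bottles, but the deciding comparison is with full-length. Eighty mothers per genotype should be ample for separating good rescue from poor, if not for resolving a few percent. Growth at 18°C favours good polytenes and roughly doubles development time, so an early count could miss delayed males. We already score until eclosion finishes, clear the parents and allow for the larvae removed.

Let's run the crosses as planned and take the shortest variant that matches full-length in X localization and male rescue.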